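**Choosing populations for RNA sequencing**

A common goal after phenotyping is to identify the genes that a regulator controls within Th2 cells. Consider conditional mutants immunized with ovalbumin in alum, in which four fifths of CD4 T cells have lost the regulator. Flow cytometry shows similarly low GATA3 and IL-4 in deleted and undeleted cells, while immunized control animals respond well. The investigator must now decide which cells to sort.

Sequencing those two populations could miss the regulator's Th2 targets. Differentiation feeds on IL-4 from the responders themselves, so a disabled majority can stall the intact minority, and their resemblance cannot exclude an intrinsic role.

First restore the response. Reconstitute irradiated hosts with a 1:1 mixture of distinguishable control and mutant marrow, giving about 60% competent cells, and immunize at least eight weeks later. Verify that control donor cells differentiate robustly, reducing the mutant share otherwise. Then sort both donor populations from each mouse and analyze them as pairs.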